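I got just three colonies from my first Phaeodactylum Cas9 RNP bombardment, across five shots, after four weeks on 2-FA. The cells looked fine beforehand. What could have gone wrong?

Possibly not much, since RNP bombardment often gives only a few colonies per shot. To raise the yield, I'd check these in order:

1. Delivery may have been poor. Coat the gold with fresh RNP, avoid ethanol once protein is added, and fire as soon as it dries. A resistance plasmid shot checks the gun settings.
2. Selection may have started before existing APT protein was gone. Allow two to four days of recovery before 10 µM 2-FA. If your 2-FA plates lack adenine, add 5 µg/ml, which helps freshly edited cells survive without spoiling selection. The gain after bombardment is uncertain, so plate one shot with and without it.
3. The RNP may be weak. Test it on an APT amplicon first, as that takes only an afternoon, and replace the guide or Cas9 if cutting is poor.

Keep the plates another two weeks, restreak your three and sequence APT and any co-target, since resistance can arise spontaneously. If yields stay low, try conjugating a Cas9 episome.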